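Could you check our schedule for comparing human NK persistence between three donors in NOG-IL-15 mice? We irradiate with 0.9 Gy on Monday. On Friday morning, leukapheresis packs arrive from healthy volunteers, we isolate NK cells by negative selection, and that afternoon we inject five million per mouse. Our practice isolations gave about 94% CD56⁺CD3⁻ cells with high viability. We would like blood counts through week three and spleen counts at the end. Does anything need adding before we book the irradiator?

Your schedule can go ahead. The thing I look for in these transfers is the cells' culture history. NK cells taken straight from expansion on feeders with IL-15 and IL-21 are highly activated and can make irradiated IL-15 transgenic mice lose weight within two days. Those cells benefit from two to four days in cytokine-free medium first. Yours go from a healthy donor's pack into the mouse on the same day, so they have no culture-driven activation to lose. Holding them without cytokines would only cost you cells.

1. Weigh the mice and assign them to donors, balancing sex and weight. Include a few that will receive irradiation and vehicle alone.
2. Give 0.9 Gy on Monday as planned. Avoid raising it to 1.5 Gy, which this strain tolerates poorly.
3. Isolate the NK cells on Friday, and record viability, purity and residual CD3⁺ cells for each donor. Deplete again if appreciable T cells remain, since they can cause graft-versus-host disease weeks later.
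4. Wash the cells, resuspend them in sterile PBS, strain out clumps and promptly inject five million viable cells intravenously. Keep handling times similar between donors.
5. Weigh the mice just before injection and daily afterward, following your approved humane endpoints.
6. Take a small blood sample weekly. Stain for viability, mouse CD45, and human CD45, CD56 and CD3, and add counting beads to obtain NK cells per microliter. Use the vehicle mice to establish background.
7. At three weeks, collect the spleens and count human NK cells with the same panel.

Plot absolute counts over time for each mouse, grouped by donor, because percentages also shift as mouse leukocytes recover from irradiation. The host's human IL-15 will support the cells, so you need no cytokine injections.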